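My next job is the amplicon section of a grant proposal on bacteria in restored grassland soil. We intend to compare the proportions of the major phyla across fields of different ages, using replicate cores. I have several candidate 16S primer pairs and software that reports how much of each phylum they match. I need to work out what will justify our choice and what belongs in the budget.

The software will justify a shortlist, and it can flag the real losses that come from 3′ mismatches. It cannot assure me that a poorly matched phylum will come out low. In forest soil with annealing at 53°C, 967f/1391r returns a greater Bacteroidetes share than qPCR does, against the prediction. Our grassland might hold a similar reversal.

I will therefore list raw mismatch numbers next to the weighted scores. They point to different gaps, and the raw numbers can be the better guide to sequencing.

The main expense is a pilot in which a few replicated extracts go through every candidate, 341f/785r among them. Those extracts also need qPCR for all bacteria, the leading phyla and anything predicted to drop out. I will divide each group's copies by the total and look for read shares that overshoot as well as undershoot, beyond the spread of replicates. An important disagreement will send a mock community through both assays.

I am putting the pilot, qPCR reagents and mock community in the budget, and making the final primer choice our first milestone.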